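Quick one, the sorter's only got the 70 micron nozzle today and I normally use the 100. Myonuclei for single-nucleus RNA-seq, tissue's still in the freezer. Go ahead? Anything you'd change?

Yes, go ahead. Myonuclei fit comfortably through a 70 micron nozzle, and nuclei are routinely sorted that way. The main difference is pressure, typically about 70 psi instead of 20, so ask whether the operator has a validated lower-pressure setup. If not, use the standard one and keep the sample flow rate low.

The drops are roughly a third of the usual volume, so the sorted sample will be more concentrated and add little liquid to the tube. Collect into a BSA-coated, low-bind tube already holding 20 to 50 microliters of PBS with 1 to 2% BSA and enough RNase inhibitor for a final 0.2 to 1 U per microliter. Have the side stream aimed at the liquid, since nuclei hitting a dry wall are easily lost.

Keep your usual isolation and gates, filter at 30 to 40 microns just before sorting because myofibril debris clogs the smaller nozzle more readily, and hold everything at 4 degrees. Leave the tissue frozen until you know the stream is stable.

Before loading, check that the nuclei have smooth outlines with little blebbing, and recount them, as sorter counts tend to overestimate recovery. You may be able to skip the concentration spin.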